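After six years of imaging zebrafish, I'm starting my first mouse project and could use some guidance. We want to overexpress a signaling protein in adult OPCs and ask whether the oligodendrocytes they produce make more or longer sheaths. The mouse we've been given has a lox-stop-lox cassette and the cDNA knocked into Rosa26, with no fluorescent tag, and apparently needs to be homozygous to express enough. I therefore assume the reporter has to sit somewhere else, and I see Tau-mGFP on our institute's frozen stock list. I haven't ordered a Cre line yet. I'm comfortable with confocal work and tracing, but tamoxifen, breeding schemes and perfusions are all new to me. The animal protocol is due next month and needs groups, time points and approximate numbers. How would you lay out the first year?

I'd plan on nine months of breeding and piloting, with the main experiment starting around year's end. Request Tau-mGFP recovery and the Richardson lab's Pdgfra-CreERT2 (the Rivers line) now. Check provenance, because the similarly named, more efficient Bergles Pdgfra-CreER (the Kang line) can give widespread, seemingly nonspecific GFP with this reporter, even after one tamoxifen dose, leaving no separate cells to trace.

Confirm that the frozen stock is the lox-stop-lox version. It suits you because it is unlinked to Rosa26 and shows a subset of OPCs plus their new oligodendrocytes and sheaths. Keep it heterozygous, since it disrupts tau.

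Allow three to four months for recovery, meanwhile crossing Cre to your overexpressor. Bring in the reporter over two further generations, at about three months each. Compare Cre-positive, reporter-positive mice carrying two copies or no copies of the cDNA, all given tamoxifen, because Cre-negative controls have nothing to trace. Heterozygous Rosa26 parents give littermate controls, but only one pup in sixteen falls into each group when Cre and reporter each segregate. Closely related homozygous and wild-type colonies are cheaper, though less well controlled.

Induce at eight weeks, starting from 300 mg/kg tamoxifen in corn oil by gavage daily for four days, and collect four and eight weeks later. Request eight mice per genotype per time point, balanced for sex, plus about twelve for pilots, four vehicle controls, two Cre-negative controls and six for training. That is roughly 60 with losses, plus around 300 pups bred.

Pilot one, two and four doses as soon as you have Cre/reporter mice. Stain for GFP and PDGFRα at days 7 and 30, and confirm that cells are individually resolvable before breeding cohorts. Lower doses separate cells, but make it likelier that a green cell hasn't activated both Rosa26 copies, especially with this weaker driver, so verify overexpression in green cells once homozygotes arrive. Check too that the green fraction of OPCs matches between genotypes.

Learn perfusion from your facility while you wait. Use 4% paraformaldehyde, postfix for a few hours, and stain floating sections of 100 microns or more for GFP, adding Caspr to confirm sheath ends. Trace 10 to 15 cells per mouse, blinded, in matched upper cortical layers, using thicker cleared slices if arbors are truncated. Treat the mouse as your replicate.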